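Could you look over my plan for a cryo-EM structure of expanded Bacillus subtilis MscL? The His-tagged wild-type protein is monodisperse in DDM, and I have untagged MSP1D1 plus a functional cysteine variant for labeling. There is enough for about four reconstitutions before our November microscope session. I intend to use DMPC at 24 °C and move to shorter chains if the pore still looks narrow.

Put DSPC at the front of the queue. Shortening the chains makes sense in liposomes, but E. coli MscL keeps its closed shape in DMPC discs and tends to expand in this longer, high-melting lipid. Whether your homolog does likewise needs testing.

1. Spend two reconstitutions on spin-labeled protein, one in DSPC and one in DOPC. Solubilize each lipid with 20 mM cholate and 0.05% DDM, and combine channel, MSP1D1 and lipid near 1:1:80.
2. Leave the mixtures on the bench for 40 minutes, add adsorbent beads overnight at 4 °C, and purify on nickel resin. Although DSPC melts around 55 °C, do not warm the assembly, since sparse lipid loading may be what supplies the tension.
3. Run DEER before making grids. Look for DSPC to overlap the simulated closed distribution less, and lie further from it, than DOPC does. Use your third reconstitution to confirm the shift.
4. If it holds, image wild-type protein from the fourth. Collect plenty and classify without symmetry initially. Expect to place helices in an expanded channel that is short of fully open.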